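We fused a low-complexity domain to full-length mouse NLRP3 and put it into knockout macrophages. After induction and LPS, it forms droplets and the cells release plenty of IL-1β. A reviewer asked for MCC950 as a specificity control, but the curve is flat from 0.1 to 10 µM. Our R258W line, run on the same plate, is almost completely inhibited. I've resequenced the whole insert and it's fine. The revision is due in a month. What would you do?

I'd report the flat curve and give the reviewer other inhibitors and genetic controls. MCC950 stabilises the closed NACHT domain, and clustering in droplets probably loosens that conformation, even with a wild-type sequence. The R258W result shows that the drug and assay work.

I'd start cloning now, leaving two weeks for three independent repeats:

- Titrate oridonin (0.5 to 2.5 µM) and CY-09 (1.5 to 6 µM), added 30 minutes before LPS and inducer. They bind differently and should still inhibit. Use doses that spare a trimerised pyrin domain, to exclude effects on priming or downstream steps.
- Make Walker A (K228A) and pyrin-deleted fusions, which should form droplets without releasing IL-1β. The first is your most persuasive control, because it tests whether signalling needs ATP binding by the NACHT domain.
- Compare the low-complexity domain alone and unfused NLRP3 at matched expression, to exclude effects of the tag or abundance.
- Add 20 µM VX-765, stain for ASC specks and blot supernatants for IL-1β p17. Specks should survive while p17 disappears. Precursor alone in untreated wells would suggest toxic leakage.
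- Titrate induction down with and without 10 µM MCC950, imaging the droplets too. If sensitivity returns, repeat your key experiment at that level.

If cloning stalls, ASC knockdown in the existing line is a quick fallback.

Show the R258W curve alongside yours, and explain that resistance is consistent with clustering loosening the closed state, although you haven't measured conformation or drug binding. If the manuscript says the droplets reproduce physiological activation, soften that claim.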